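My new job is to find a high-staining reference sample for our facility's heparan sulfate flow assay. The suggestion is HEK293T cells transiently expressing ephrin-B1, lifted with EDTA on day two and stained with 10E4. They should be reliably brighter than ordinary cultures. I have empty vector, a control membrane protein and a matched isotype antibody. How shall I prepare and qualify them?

Nonspecific antibody sticking is the obvious worry, but the isotype will let me gauge that.

What bothers me more is that making the sample could change the yardstick. If handling drags the comparison cells down, a sample that is merely spared looks enriched, even with identical handling.

I'd normally reach for polyethylenimine (PEI), which promotes internalization of heparan sulfate proteoglycans. Ephrin-B1 probably blunts that loss, on limited evidence. It could outshine both transfected controls at the same PEI dose, and I'd issue a "high" reference no brighter than anyone's ordinary flask.

I'll use Lipofectamine for all three plasmids and keep an untreated well, harvesting them together. First, empty vector must match untreated cells, since I can't assume that a cationic lipid is harmless. Failing that, I'll try electroporation. Ephrin-B1 qualifies only if it then exceeds both controls and the untreated well over independent transfections. It may well not, in which case I'll put another candidate through the same test.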